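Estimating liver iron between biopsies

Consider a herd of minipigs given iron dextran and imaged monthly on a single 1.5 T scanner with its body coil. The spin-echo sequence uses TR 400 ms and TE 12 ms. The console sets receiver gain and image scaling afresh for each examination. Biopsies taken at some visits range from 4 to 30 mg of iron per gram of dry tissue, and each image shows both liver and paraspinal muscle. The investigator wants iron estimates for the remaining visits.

The customary liver-to-muscle ratio is appropriate here. Division can be counterproductive when gain, coil and scaling stay constant, particularly at short TR and moderate iron, because muscle then contributes scatter while correcting very little. In this herd, however, gain and scaling are reset at every visit. The same liver could yield quite different raw intensities on two occasions. Muscle in the same image shares that scale factor, so division removes it.

On a central slice, draw a region of roughly 10 × 10 mm in uniform liver, clear of vessels and artifacts, and a matching region in paraspinal muscle. Divide the liver mean by the muscle mean to obtain R. Fit ln(iron) = a + b × R to the biopsied visits, treating animal as a random effect and allowing residual variance to depend on R. Estimate the other visits as exp(a + b × R).

Assess accuracy by withholding each animal in turn and plotting percentage differences from biopsy. Validate again before using another scanner, since ratios can also differ between machines.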